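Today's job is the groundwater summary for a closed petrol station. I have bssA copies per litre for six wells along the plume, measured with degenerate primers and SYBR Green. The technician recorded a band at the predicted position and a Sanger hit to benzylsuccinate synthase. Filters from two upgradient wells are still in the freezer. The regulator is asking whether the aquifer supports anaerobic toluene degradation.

These numbers arise when a dye binds whatever double-stranded DNA the primers produce and a standard curve converts that glow into copies. With degenerate primers, unrelated genes may contribute. If they are similar in length and individually rare, neither the gel nor the Sanger trace would warn me. I therefore cannot call the counts conservative.

I will confirm that the upgradient wells are uncontaminated and run those filters to establish background. Then I will deep-sequence their products alongside high and low plume products, keeping the primer mixture unchanged apart from adapters. I will cluster the merged, filtered reads at about 97%, search a general database, and check candidates reaching 70% identity and coverage by annotation and phylogeny.

For each well, I will multiply apparent copies by the fraction of filtered reads that are bssA, counting unresolved reads both ways. That is only a sensitivity check, but a low fraction or a lost contrast with background means redesigning the primers. Until then, my summary will say "apparent copies, possibly inflated". I also want benzylsuccinate measurements before claiming activity.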